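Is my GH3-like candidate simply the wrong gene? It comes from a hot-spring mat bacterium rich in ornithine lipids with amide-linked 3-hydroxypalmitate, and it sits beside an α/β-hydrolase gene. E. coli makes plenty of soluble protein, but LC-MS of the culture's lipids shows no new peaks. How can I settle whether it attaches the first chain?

You can't reject it yet, because such enzymes can be silent in living E. coli and clearly active in supplemented lysate. A shortage of free fatty acid might explain this, though that is unproven.

Make a crude extract at roughly 1.5 mg/mL protein and use it as half of a 200 µL reaction. Include 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and ornithine, for which 1 mM is a reasonable guess. Supply 10 mM fatty acid, previously dried with Triton X-100 and sonicated in buffer. Allow 30–60 minutes at 30°C before Bligh–Dyer extraction.

Be sure to run ordinary palmitate as well as 3-hydroxypalmitate, in separate tubes. Copying the native chain can leave you with almost no signal. This is a qualitative observation from one enzyme, so let the two tubes tell you about yours.

The palmitate product appears at [M+H]⁺ 371.327. It should be missing with empty vector and collapse without ATP, magnesium or fatty acid. Afterwards, try adding lysate containing your hydrolase to the hydroxy acid reaction and look for mature lipid.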